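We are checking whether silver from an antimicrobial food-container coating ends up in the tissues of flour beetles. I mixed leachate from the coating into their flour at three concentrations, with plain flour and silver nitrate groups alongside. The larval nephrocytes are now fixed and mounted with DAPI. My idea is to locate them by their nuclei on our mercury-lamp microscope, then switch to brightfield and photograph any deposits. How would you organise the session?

Locate the cells in brightfield instead, and use the DAPI channel as a timed treatment. In fixed fruit fly nephrocytes, silver deposits can be yellowish and easy to miss, and roughly 10 seconds of that light makes them lastingly brown. Hunting for nuclei would darken each field by a different amount, while avoiding UV altogether could hide real accumulation.

I cannot promise that beetle deposits behave alike, so begin with a spare silver nitrate slide. Image it unexposed, then at accumulated times of 5, 10, 20 and 40 seconds, and note when the colour levels off. Repeat with a leachate slide. Deposits that are dark from the outset will gain little.

If they do darken, give every field the plateau dose, blank-looking ones included, with the same objective, attenuation and diaphragm opening. Count any nuclear photograph towards that dose, and keep exposed areas apart. Then collect several brightfield planes at constant camera settings and merge them. Treat the plain-flour larvae identically to reveal natural pigment. The pictures will show where deposits lie, but amounts need elemental analysis.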